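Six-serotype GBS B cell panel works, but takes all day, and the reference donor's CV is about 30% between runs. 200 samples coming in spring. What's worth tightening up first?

Check the reference donor's event counts first. Counting alone gives a CV of about 30% with 11 positive events, 20% with 25 and 10% with 100. If you are near the low end, acquire more B cells or choose a stronger reference donor before changing anything else.

Then I would work in this order:

1. Standardise the probes. Secure single lots of biotinylated polysaccharide and streptavidin for the study, fix the assembly ratio and age at use, and spin before staining. Check each preparation on antibody-coated beads.

2. Fix the thawing procedure, cell number, staining volume, time and temperature. Bank enough reference vials from one bleed for every run.

3. Set the cytometer to bead target values, run fresh compensation for tandems and lock the gating template, counting cells positive for only their serotype's colours. Regating old runs together is a free test of how much variation comes from analysis. If many B cells bind several serotypes, the capsules' sialic acid may be binding Siglecs. Try pre-blocking with 10 µg/mL anti-Siglec-9 on a split sample, and adopt it if those cells fall while single-serotype cells persist.

4. Shorten the day with plate staining, an antibody cocktail prepared beforehand and a plate loader. Negative B cell enrichment cuts acquisition time if recovery is good. Fixing and acquiring next morning also helps, once checked against fresh acquisition.

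Before spring, run three reference vials on each of three days to separate within-run from between-run variation. A CV of 15 to 20% is a sensible target. Keep each participant's time points together, and balance study groups across runs.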